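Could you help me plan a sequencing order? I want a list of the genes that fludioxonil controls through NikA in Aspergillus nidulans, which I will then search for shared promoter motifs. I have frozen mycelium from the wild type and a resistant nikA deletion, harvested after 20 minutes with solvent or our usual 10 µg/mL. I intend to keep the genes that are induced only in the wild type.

Hold the order, because that filter could discard real NikA targets. Resistant sensor mutants can still signal when the drug far exceeds growth-inhibiting levels.

Find the concentration that reduces wild-type growth by 90% (IC90). Give both strains solvent and 1, 10 and 100 times that amount, then measure SakA phosphorylation and a few target transcripts. Expect NikA dependence at the lower two doses and possible partial bypass at the highest, although the boundary needs checking in your cultures. Sequence at the lowest dose that clearly activates wild type, and search those genes for motifs.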